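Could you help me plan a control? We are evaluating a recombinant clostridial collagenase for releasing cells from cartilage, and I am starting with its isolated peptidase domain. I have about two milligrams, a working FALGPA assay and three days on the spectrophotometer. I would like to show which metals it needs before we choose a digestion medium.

Tonight, refrigerate three aliquots containing 10 mM EDTA, 10 mM 1,10-phenanthroline or no chelator. Tomorrow, desalt and assay each unsupplemented, with 10 µM zinc, with 10 mM calcium and with both. Your reference is unchelated enzyme given both.

Picking a chelator blindly could mislead you. Collagenase T's peptidase domain rebounds from EDTA when both ions are supplied, but none of these additions rescues it after phenanthroline. Reports are mixed, so let your own recoveries decide. Look for a few-fold gain, and don't keep stripping toward zero, because plenty of activity can outlast overnight treatment.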